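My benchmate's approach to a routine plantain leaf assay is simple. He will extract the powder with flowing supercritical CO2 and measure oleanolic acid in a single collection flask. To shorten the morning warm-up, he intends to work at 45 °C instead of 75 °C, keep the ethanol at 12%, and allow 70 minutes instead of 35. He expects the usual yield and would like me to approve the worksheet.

The worksheet treats time as a substitute for heat, but cooler extraction of plant material can plateau at a lower yield. A single flask cannot distinguish that from a run that is merely slow. Laboratories see different outcomes, so he should divide one cool run into seven ten-minute collections, assay them and graph the accumulating yield. Flattening below his normal recovery means restoring the heat, while a continued rise should be valued against the added time and solvent. I would approve that trial and keep routine samples at 75 °C until its curve justifies the change.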